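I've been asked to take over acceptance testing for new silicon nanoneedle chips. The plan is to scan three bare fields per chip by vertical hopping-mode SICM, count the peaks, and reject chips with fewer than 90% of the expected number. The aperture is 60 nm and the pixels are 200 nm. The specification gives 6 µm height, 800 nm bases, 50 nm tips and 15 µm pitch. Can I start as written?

Counting peaks treats every object as detectable, even one whose sides line up with the probe's motion. But this kind of probe only knows a surface is there when the current falls far enough. An edge-on surface probably leaves it nearly unchanged, so the descent continues.

My wall angle is arctan[(800 − 50)/12,000], about 3.6°, and the tip is smaller than the aperture and a quarter of a pixel. A perfect needle is therefore likely to go uncounted. A bent one exposes its flank and can show up. I could reject the best chips while giving damaged ones higher scores.

So the plan needs changing: upright, sharp needles can be absent from a vertical image while present on the chip. I'll incline both the pipette and the hopping direction to 33° above the substrate. Hops must exceed 6/sin 33°, about 11 µm, so I'll use 13 µm if the actuator allows. Shadows should be around 9 µm, shorter than the pitch. I'll convert to substrate coordinates before counting, so that I can distinguish standing needles from bent ones. Reliable detection at this angle isn't guaranteed, so I'll first count an array already checked by electron microscopy, and re-examine it afterward for damage.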